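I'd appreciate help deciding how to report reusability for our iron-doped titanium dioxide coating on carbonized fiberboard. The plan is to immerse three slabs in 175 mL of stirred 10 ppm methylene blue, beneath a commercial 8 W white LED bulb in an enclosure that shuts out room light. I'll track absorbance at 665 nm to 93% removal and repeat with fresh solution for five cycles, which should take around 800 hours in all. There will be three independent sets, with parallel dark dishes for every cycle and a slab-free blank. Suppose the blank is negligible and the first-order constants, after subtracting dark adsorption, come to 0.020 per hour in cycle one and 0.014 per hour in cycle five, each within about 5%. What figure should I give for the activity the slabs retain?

The rate constant is the right basis for comparison, because every cycle is run to 93% removal and the final removal would therefore hide any loss of activity. Your dark dishes account for the changing adsorption by the carbonized board, and the blank rules out appreciable direct bleaching.

Comparing cycles also assumes steady illumination, so it is worth considering whether the bulb fades over 800 hours. Household LEDs are typically rated to take roughly 15,000 hours or more to lose 30% of their output. A normally operating bulb should change by a few percent at most during your run, far too little to explain this decline.

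The ratio is 0.014 divided by 0.020, or 0.70. Combining two independent 5% uncertainties gives about 7% relative uncertainty, or five percentage points. In practice, reaching your endpoint through photocatalysis alone would take about 190 hours instead of 133.

Report that the slabs retain about 70 ± 5% of their initial photocatalytic activity in the fifth cycle, based on dark-corrected first-order rate constants.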